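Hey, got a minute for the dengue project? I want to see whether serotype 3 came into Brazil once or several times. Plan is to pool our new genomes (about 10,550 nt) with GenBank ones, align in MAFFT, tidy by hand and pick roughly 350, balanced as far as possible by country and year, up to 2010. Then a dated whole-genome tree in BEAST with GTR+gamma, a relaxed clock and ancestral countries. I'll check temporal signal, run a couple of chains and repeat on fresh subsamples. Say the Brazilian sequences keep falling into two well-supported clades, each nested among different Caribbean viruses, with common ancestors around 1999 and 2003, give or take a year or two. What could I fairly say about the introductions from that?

If this turned out wrong despite good temporal signal, agreeing chains and stable subsamples, I'd look for something shared by every run. One candidate is recombination, since each analysis forces a single tree on the whole genome. But to create a false second clade, a sizeable imported segment would have to be shared by its members and pull them among different Caribbean viruses. Dengue recombination is uncommon, and apparent mosaics are often assembly or contamination artefacts. An odd mosaic might disturb a branch, but is very unlikely to produce your pattern. A quick recombination screen, or trees from each genome half, would cover it.

The other blind spot is what nobody sequenced, because subsampling can't recover missing countries. Collapsing your result to one introduction would require an unsampled Brazilian lineage repeatedly seeding the Caribbean, which is a strained explanation if both clades sit well inside older Caribbean diversity. An unsampled stopover in a neighbouring country is much more plausible, but it changes the route and leaves the separate entries intact.

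So you can fairly say that DENV-3 entered Brazil and established itself at least twice, from lineages most closely related to sampled Caribbean viruses, making the Caribbean the likely source, directly or indirectly. Report 1999 and 2003, with their credible intervals, as the common ancestors of the sampled Brazilian clades. Arrival probably occurred along the branch leading to each, so it could be somewhat earlier. Two is a minimum, since other introductions may have died out or gone unsampled.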